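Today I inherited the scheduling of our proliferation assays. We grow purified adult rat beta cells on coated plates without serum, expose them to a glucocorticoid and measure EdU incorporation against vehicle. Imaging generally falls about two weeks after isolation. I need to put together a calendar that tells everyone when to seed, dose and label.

I'll fix the first dose at day 1, with day 3 as the deadline. Counting back a few days from imaging would leave the cells waiting too long, since their glucocorticoid response can disappear by day 6 even though they stay alive. A blank result then couldn't tell me whether the compound works.

Early, uninterrupted dosing keeps drawing cells into division for about two weeks. I'll therefore bridge the gap to imaging by renewing drug and medium every three days, and reserve the final 72 hours for EdU.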